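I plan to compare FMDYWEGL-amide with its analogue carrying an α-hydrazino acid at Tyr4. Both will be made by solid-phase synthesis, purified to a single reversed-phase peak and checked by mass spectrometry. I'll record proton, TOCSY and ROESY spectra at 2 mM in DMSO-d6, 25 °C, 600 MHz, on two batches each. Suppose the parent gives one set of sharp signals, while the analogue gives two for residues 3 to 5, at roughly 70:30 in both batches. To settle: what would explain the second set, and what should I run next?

The doubling is confined to residues 3 to 5, on either side of the new CO–NH–N linkage. Hydrazides can populate both E and Z forms about the C–N bond, and rotation is often slow enough at 25 °C to give separate signals. Nearby residues would sense the difference while distant ones barely would.

Could the second set be an oligomer instead? That would require a long-lived complex of an octapeptide at only 2 mM in DMSO, which competes strongly for hydrogen bonds and offers little hydrophobic drive to associate. The parent also gives one sharp set under identical conditions, so association is not a realistic explanation. The single chromatographic peak and reproducible ratio fit two interconverting hydrazide rotamers, with 70:30 corresponding to a free energy difference of roughly 2 kJ/mol.

First, inspect the ROESY already planned for cross-peaks joining the major and minor signals of the same proton. Exchange peaks have the same sign as the diagonal, whereas ordinary through-space peaks have the opposite sign. Next, record proton spectra in steps from 25 °C to about 80 °C, repeating the ROESY warm if exchange was too slow to detect. The paired signals should broaden, perhaps coalesce, and return to 70:30 on cooling, confirming interconversion. Finally, assign each rotamer from the contacts between Asp3 Hα and the hydrazino residue, with a strong contact to the hydrazide NH marking the trans-like Z form.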